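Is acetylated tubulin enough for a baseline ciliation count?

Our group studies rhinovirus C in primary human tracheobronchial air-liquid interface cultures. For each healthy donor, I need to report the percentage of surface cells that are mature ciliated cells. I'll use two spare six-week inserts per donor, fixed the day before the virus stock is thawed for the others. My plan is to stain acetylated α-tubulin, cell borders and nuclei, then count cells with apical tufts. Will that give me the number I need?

A cell can belong to the ciliated lineage without displaying a tuft, and that matters when you are identifying the hosts of rhinovirus C. In infected human airway cultures, the virus replicates mostly in FOXJ1-positive cells, and only some have tufts. That observation rests on micrographs rather than counts and varies between labs, so people typing infected cells should assign lineage by FOXJ1 and check it against tufts in their own material.

Your inserts, though, will be fixed before any virus is out of the freezer, and you are counting mature ciliated cells. If infection is what removes tufts, it has no opportunity here. If the untufted cells are simply immature, they don't belong in your count anyway.

So yes, your plan is right. Take confocal stacks through the apical surface at randomly chosen positions, and use the border stain to outline each cell. Divide the number of tufted cells by the total number of surface cells, multiply by 100, and report the mean of the two inserts for each donor.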